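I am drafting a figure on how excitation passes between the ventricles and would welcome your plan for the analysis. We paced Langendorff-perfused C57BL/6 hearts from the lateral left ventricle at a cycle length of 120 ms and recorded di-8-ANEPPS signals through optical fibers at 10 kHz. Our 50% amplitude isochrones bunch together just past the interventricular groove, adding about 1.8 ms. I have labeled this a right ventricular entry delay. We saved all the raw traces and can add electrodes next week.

Take that label off for now, since 1.8 ms is about what the timing rule alone can produce. Beyond the groove, your fibers probably see the septum through the thin free wall. The resulting upstroke jumps and then climbs slowly, and its inflated amplitude puts the 50% point late.

This week, plot upstroke shapes on the fiber positions with as little filtering as possible. If two-phase traces begin where the isochrones bunch, suspect artifact. Differentiate every trace with a Savitzky–Golay filter, widening the window only until the peak is stable. Use that peak as activation, after verifying that it belongs to the initial jump. Redraw the isochrones and map the difference between the two timings. Expect only about half of the bias to disappear, so a step near 1 ms could still be spurious.

Next week, place unipolar electrodes on both sides of the groove and time their steepest downstrokes. Subtract each electrode time from the mean of the surrounding fibers, keeping regions and shapes separate. Uniform upstrokes should agree closely. The expected errors are only loosely established, so restore your label only if the electrodes also show the delay.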